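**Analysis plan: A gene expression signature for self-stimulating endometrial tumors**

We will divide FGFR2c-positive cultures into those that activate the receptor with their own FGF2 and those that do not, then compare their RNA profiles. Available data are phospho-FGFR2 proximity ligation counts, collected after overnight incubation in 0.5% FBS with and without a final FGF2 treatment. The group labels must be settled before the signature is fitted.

Labels will come from new measurements in 10% FBS, with 16-hour starvation run in parallel and endogenous FGF2 stained in both. Starvation can reduce that ligand while sparing responses to added FGF2, so existing counts could mislabel positive cultures and distort the signature.

A positive label will require cellular FGF2 and full-serum basal signal reduced by FGFR inhibition and FGF2 knockdown. Because evidence is limited and varies across labs, with some FGF loops elsewhere withstanding starvation, we will check every culture. Starved negatives will be accepted only where ligand expression is retained.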